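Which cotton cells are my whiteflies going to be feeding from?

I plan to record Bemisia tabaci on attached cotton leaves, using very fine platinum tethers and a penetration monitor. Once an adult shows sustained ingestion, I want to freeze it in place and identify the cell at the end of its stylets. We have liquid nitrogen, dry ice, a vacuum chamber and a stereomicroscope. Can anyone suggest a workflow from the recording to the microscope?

Pay most attention to which face you pour on. The natural move is to aim at the whitefly, but if the stylets leave with it, you lose your marker. With wired aphids on melon, pouring on the opposite face reportedly leaves stylets embedded more often, though still in just a third to a half of attempts. Whether whiteflies on cotton behave likewise is an open question, so borrow the aphid recipe and build in a check.

1. Provisionally allow two or three freezes per specimen as a minimum, with spares for dissection. Revise this once you know your yield.
2. Strap the leaf to a mount that also holds the tether, and start recording. Have the mount turned whitefly-down before the freeze.
3. Put the nitrogen under vacuum for several minutes, until it turns solid.
4. Let the air back in. Pour the remelted nitrogen onto the upper surface within about 15 seconds, then bury the leaf in powdered dry ice.
5. Cut off the frozen leaf, whether or not the insect is still there. Aphid bodies are said to break off and leave stylets behind, and whiteflies might do so too.
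6. Transfer it to 95% ethanol at −78.5 °C for a minimum of two days, then hold it at −20 °C for a minimum of one. Bring it gradually to room temperature.
7. Examine the feeding surface in 95% ethanol under the stereomicroscope, lighting it from below.

For your first twenty or so freezes, alternate this pour with a direct one. Use the same nitrogen preparation, volume, pouring height and tether slack throughout. Score how many leaves hold stylets and how well the tissue is preserved, bearing in mind that ten of each can reveal only a big gap. Unless the direct pour comes out plainly ahead, keep pouring on the side away from the whitefly.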